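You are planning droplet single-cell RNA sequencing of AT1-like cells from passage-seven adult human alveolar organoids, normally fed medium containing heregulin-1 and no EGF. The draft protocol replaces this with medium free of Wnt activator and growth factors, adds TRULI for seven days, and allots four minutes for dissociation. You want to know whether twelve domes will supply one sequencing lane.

An estimate based on dome number would overlook how few cells you might recover alive. Your recipe gives small, vacuolated organoids that can be very hard to dissociate. Add TRULI to complete expansion medium, which induces AGER while growth continues. Expect a mixed culture whose recovered cells are mainly transitional, with few resembling tissue AT1 cells. Digestion can last 30 minutes in either medium, so inspect every 4 minutes and quench once most cells are single. Count live AGER-positive singlets per pilot dome, and set the dome number from that.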